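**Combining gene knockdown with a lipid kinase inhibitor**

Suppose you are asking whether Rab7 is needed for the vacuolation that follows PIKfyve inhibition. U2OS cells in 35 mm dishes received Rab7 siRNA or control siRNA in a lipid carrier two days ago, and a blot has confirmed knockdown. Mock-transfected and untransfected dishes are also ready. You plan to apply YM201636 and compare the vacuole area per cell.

Wash the cells at least three times with complete medium before adding YM201636. This inhibitor can precipitate readily in the presence of transfection reagents, and simply replacing the medium leaves residue. Transfected cells may then receive less dissolved drug, so an apparent resistance to vacuolation could arise from handling alone. Waiting two days has not been shown to prevent this.

1. Warm at least 8 mL of complete medium per dish to cover washing and treatment.
2. Make the drug and vehicle dilutions in fresh medium that has had no contact with the carrier. Use a dose and duration established in washed U2OS cells.
3. Aspirate the old medium. Gently add about 2 mL of drug-free complete medium, rock the dish, and aspirate again.
4. Continue until you have completed at least three washes, never allowing the cells to dry. Give vehicle and untransfected controls the same washes.
5. Add the treatment medium, start the timer, and return the dishes to the incubator.
6. Inspect for crystals or new particles after dosing and again before imaging, comparing with transfected cells given vehicle.
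7. Compare vacuolation in mock-transfected and untransfected cells given the same drug medium.

If precipitate appears, or the mock-transfected cells respond less, repeat with additional washes before considering a higher dose. Do not accept the mere presence of vacuoles as proof of full delivery. In HeLa cells, as little as 100 nM has mild effects within four hours, so substantial loss could go unnoticed. A clear stock is also no guarantee, because the precipitate forms in the dish. Apilimod, at about 30 to 100 nM for four hours, can provide confirmation.

This precaution rests on a bench observation. The mechanism, the amount lost, and the range of reagents involved are unknown, and three washes is a working minimum that has not been optimised. Steps 6 and 7 help you judge it in your own system.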